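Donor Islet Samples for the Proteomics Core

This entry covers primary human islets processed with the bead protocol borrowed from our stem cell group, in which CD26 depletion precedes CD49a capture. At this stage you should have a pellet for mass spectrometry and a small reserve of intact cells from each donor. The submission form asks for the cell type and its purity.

1. Plate the reserve sparsely, because overlapping cells can look double-positive.
2. Stain for C-peptide and somatostatin, with DAPI. This sort can retain δ cells, which a glucagon or SLC18A1 partner stain would leave unnamed.
3. Count several hundred nuclei and report the C-peptide-only and somatostatin-only percentages, since both populations contribute protein.
4. If δ cells are plentiful, write "β-enriched with δ cells" so that their proteins are not misassigned.
5. Repeat for every donor, because findings from stem-cell-derived islets are mixed and primary tissue may sort differently.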